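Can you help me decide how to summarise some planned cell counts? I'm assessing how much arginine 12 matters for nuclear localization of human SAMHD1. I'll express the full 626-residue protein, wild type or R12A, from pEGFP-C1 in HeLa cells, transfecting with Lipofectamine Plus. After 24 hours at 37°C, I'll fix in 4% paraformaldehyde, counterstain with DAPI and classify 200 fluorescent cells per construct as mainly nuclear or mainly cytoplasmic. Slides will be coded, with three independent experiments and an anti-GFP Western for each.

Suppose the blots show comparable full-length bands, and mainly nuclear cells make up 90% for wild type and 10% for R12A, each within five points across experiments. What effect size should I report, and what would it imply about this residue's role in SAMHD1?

Let's start with size. SAMHD1 is about 72 kDa and EGFP adds 27, so we have a fusion of roughly 100 kDa before any oligomerization. Passive passage through nuclear pores becomes slow above roughly 40 to 60 kDa, so strong nuclear accumulation should need active import. Arginine 12 lies in the N-terminal KRPR motif at residues 11 to 14, where losing a basic side chain should weaken importin binding.

Could the neighbouring GFP create the difference? Both constructs carry it, and the wild type is nuclear in 90% of cells, so the signal is evidently accessible. Untagged SAMHD1 is already too large to diffuse in efficiently, so the tag is unlikely to have closed an important alternative route. It might shift the exact percentages, but hardly by 80 points. Comparable full-length bands also argue against degradation or unequal expression as the explanation.

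We should also compare timing and capacity. Import takes minutes to tens of minutes, against many hours of expression, and the wild-type result shows that transport is keeping up. HeLa cells divide about once a day, so mitosis could let some mutant protein into the nucleus, but that would narrow the gap. With 200 cells, counting error is roughly two percentage points per construct, consistent with your spread and tiny beside the effect.

We would report an 80 percentage point fall in cells with mainly nuclear signal, from 90% to 10%, showing the three experimental differences and a confidence interval calculated from them. We can also describe that as one ninth of the wild-type proportion, although it does not measure import rate or nuclear concentration. The result implies that arginine 12 is critical for efficient nuclear localization of full-length SAMHD1 in HeLa cells, consistent with a key position in its nuclear localization signal, and that nothing elsewhere in the protein compensates effectively.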